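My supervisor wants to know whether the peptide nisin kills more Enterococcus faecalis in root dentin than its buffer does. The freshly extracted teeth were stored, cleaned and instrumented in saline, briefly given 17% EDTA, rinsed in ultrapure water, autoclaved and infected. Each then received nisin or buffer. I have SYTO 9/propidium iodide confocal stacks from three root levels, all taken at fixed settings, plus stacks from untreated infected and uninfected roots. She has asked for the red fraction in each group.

Can I read red as bacterial here? I would doubt it if the dentin had met sodium hypochlorite, especially together with EDTA. That can leave the matrix itself staining red, brightest at the canal, and inflate apparent killing. But these teeth were stored, cleaned and instrumented in saline, and the treatments were nisin and buffer. Hypochlorite never touched them. A brief EDTA rinse alone is the ordinary way to open tubules. The requested analysis is appropriate, and I'll go ahead.

1. I'll look over the routine controls. Untreated infected roots should show mostly green cells in the tubules, and uninfected roots should show little signal. I'll also check the stacks for saturation.

2. I'll have the filenames coded so that I cannot see the groups. Then I'll place equal regions at fixed distances from the canal wall, leaving out the lumen. Their orientation must be consistent, since penetration tends to be deeper buccolingually than mesiodistally.

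3. I'll set one background threshold per channel from the uninfected roots and apply it to every stack.

4. For each region, I'll sum the signal above threshold in each channel and calculate red/(red + green). Regions without bacterial signal get recorded as empty, since their ratio is undefined.

5. I'll average the regions to obtain a coronal, a middle and an apical value for each tooth.

6. I'll model those values on treatment, root level and sclerosis grade, with a random intercept for tooth because its sections are related. I'll inspect the residuals and transform the values if needed.

7. I'll report the difference between nisin and buffer at matching levels, with confidence intervals and representative images, and describe where green cells remain.

If the nisin group has the higher red fraction, I'll interpret it in the normal way, as a larger share of membrane-damaged bacteria and thus evidence of greater killing.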